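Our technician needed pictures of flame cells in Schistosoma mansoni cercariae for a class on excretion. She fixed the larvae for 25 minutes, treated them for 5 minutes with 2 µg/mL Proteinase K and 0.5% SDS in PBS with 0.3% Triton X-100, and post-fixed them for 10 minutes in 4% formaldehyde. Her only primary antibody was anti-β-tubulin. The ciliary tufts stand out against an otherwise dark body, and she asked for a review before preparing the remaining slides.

Her preparation suits its purpose, and she should make the remaining slides the same way.

Proteinase K causes trouble in cercariae when the aim is to see nerves. It impairs synapsin staining, probably by digesting the epitope, and even a short treatment often removes the neural part of the tubulin pattern. If she needed synapsin as well, she would have to omit the enzyme, fix for 2 hours in 4% formaldehyde, and permeabilize for 20 minutes in 1% SDS in PBS.

These slides, however, are meant to show flame cells, and no second marker needs protecting. Protonephridial cilia remain bright after brief digestion, and any loss of neural labeling makes the tufts easier for students to pick out. This is one of the uses for which the protease is helpful.

She can keep the short fixation, time the digestion to 5 minutes, and post-fix as before. The bright tufts can be read as flame cell cilia in the ordinary way, and the slides she has already made need no repeating.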